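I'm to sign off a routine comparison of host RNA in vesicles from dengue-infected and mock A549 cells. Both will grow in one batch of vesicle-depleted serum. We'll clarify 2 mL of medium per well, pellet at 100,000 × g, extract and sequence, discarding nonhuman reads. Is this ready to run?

Serum vesicles are the usual worry, but ours is depleted and shared by both groups.

What bothers me is defining a compartment by a spin. Anything that sediments similarly gets assigned to it. In cell fractionation, tiny transport carriers stay in the supernatant, and their cargo passes for free cytosolic protein. Here virions will join the vesicles, wasting reads and perhaps contributing host RNA that I'd call infection-induced cargo. Filtering reads fixes neither problem.

So, not yet. Flavivirus particles can be more heat-sensitive than vesicles, though the evidence is for West Nile virus. I'll pilot RNase A, 1 U/mL, added to clarified medium before an hour at 56°C, then spin at 3,000 × g for 15 minutes before collecting vesicles from the supernatant. Heat without enzyme leaves residual viral RNA. I'll approve this for both groups once plaque assay and viral RT-PCR turn negative while RNA-containing vesicles survive.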